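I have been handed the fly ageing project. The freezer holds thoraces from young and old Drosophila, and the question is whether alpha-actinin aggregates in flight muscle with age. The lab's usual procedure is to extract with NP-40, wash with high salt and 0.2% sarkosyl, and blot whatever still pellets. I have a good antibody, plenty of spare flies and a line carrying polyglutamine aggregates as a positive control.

What would that pellet contain? Alpha-actinin crosslinks actin, and actin can survive those washes, so I might mostly measure working protein. If old muscle loses that pool, my band could shrink while aggregates accumulate. The polyglutamine control would pellet anyway and give no warning.

So my first job is to find washes that leave actin undetectable while keeping polyglutamine aggregates. On spare flies, working cold, I'll try two rounds each of 0.5% Triton, 1.6 M sucrose with Triton, 1 M NaCl (the first overnight with DNase) and 0.5% sarkosyl, ultracentrifuging from the sucrose onward. If actin lingers, I'll wash harder. If the control vanishes, I'll ease off. Simply adding sarkosyl to our old recipe may not suffice.

Then I'll blot total, mild and stringent fractions from every sample and judge aggregation from the stringent one, scoring faint bands blind as present or absent. Evidence for an outright reversal is narrow, so I'll check whether my positive samples really have weaker mild bands, within each age too.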